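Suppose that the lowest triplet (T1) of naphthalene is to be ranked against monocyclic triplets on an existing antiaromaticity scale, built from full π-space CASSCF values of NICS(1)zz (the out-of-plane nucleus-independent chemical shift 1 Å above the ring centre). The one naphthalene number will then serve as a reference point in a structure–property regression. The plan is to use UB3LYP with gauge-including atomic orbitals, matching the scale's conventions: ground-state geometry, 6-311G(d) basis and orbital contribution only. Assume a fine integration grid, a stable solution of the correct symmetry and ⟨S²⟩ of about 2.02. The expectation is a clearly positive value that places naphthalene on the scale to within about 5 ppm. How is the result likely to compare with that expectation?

I need two things to hold: the calculation must describe the right state, and UB3LYP must give that state nearly the same magnetic response as CASSCF.

The first looks secure. Naphthalene T1 is dominated by the HOMO→LUMO configuration, and the stability, symmetry and ⟨S²⟩ of 2.02 dispose of a wrong or badly contaminated solution. The grid is fine, and matching the geometry, basis and orbital-only convention removes those sources of offset. The second is supported only by both numbers being called NICS(1)zz, so I need to look at what sets their size.

A large positive value comes from paratropic current, which arises when the field mixes in low-lying states, with weights inversely proportional to their energy gaps. Here the α electron in the former LUMO can move to LUMO+1, and a β electron from HOMO−1 can fill the HOMO vacancy. Both transitions are rotationally allowed and connect closely spaced orbitals. I therefore expect a positive sign, but a magnitude very sensitive to those gaps. A clean ⟨S²⟩ tells me nothing about them.

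Would the two methods agree on the gaps? UB3LYP responds through Kohn–Sham orbital differences with only 20% exact exchange, which tends to make this mixing too easy. Full π-space CASSCF lacks dynamic σ–π correlation and tends to place the relevant ionic states too high, damping the response. These errors push the results apart. With a paratropic term of many tens of ppm, even a 20–30% mismatch exceeds my tolerance, and the mismatch could be much larger. Nor can I borrow a correction from the monocycles, since their gaps differ. As a regression reference, this one biased point could distort the fit.

I expect a clearly positive value that is substantially too high for this scale, plausibly by tens of ppm, so I cannot claim placement within 5 ppm. I would compute the reference with CASSCF(10,10) and gauge-including orbitals under the same conventions, which is tractable for naphthalene, and use that number in the regression.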